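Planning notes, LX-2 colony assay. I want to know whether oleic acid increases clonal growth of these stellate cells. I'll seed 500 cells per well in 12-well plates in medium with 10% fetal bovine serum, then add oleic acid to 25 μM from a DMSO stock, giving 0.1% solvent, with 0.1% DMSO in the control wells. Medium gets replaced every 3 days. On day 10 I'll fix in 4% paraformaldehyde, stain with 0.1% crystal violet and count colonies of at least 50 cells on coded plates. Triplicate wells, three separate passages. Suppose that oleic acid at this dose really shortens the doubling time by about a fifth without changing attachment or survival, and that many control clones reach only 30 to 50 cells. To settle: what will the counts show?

The oleic acid wells will show clearly more scored colonies than the controls, and the colonies will be larger.

A doubling time shorter by a fifth gives 25% more doublings in the same period. Assuming roughly exponential growth, a clone that reaches 30 cells in control medium, about five doublings, would reach roughly 70 with oleic acid, and one that reaches 50 would reach roughly 130. The many clones sitting just below the cutoff will therefore cross it. The fold increase in counts depends on how many controls already exceed 50 cells.

Could the vehicle produce the difference? Both groups get the same low dose of DMSO, 0.1%, and the same albumin from the serum, with no separate carrier added, so it cannot reasonably explain a gap between them.

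With attachment and survival unchanged, the total number of clones should be similar, and the extra scored colonies reflect faster growth. I'll average the triplicates, compare treated and control wells within each of the three passages, and report increased clonal growth.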